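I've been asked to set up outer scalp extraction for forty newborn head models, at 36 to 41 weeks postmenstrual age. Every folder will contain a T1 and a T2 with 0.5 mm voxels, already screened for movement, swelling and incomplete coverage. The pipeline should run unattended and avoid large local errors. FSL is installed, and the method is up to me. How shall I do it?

Restless babies would be anyone's first concern, but the screening deals with that.

With two images per head, my instinct is to use everything. Yet when one already shows a border cleanly, a murkier companion has little to add and may mislead the search. T2 is the murkier one at the newborn scalp, and would probably bend the surface away from the skin in spots. An unattended pipeline would pass those straight into the models.

I'll therefore leave T2 out, since handing it to FSL's Betsurf can almost double the mean scalp error and worsen the tail further still. Thresholding should rival T1-only Betsurf on average, with much smaller worst errors. I'll apply Otsu's automatic threshold to T1, fill the mask in all three planes, and keep a one-voxel shell. Because the evidence is slim, I'll test both T1 methods against a dozen tracings spread across our ages, and let the 95th percentile and maximum decide if the means are close.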